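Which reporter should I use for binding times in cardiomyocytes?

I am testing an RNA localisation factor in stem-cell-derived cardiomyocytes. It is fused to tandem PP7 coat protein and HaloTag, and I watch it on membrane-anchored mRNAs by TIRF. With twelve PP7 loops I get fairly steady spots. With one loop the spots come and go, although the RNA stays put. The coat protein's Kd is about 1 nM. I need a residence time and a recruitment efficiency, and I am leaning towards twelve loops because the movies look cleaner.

Best answer: Use one loop for residence time. What you describe is probably normal exchange. Whatever its affinity in a tube, tandem PP7 coat protein can leave after about 3 to 4 s in a cell, and then another copy arrives. Twelve loops look steady because visits overlap.

First, get the kinetics. Drop to about 1 nM Halo ligand and take 100 ms exposures every 0.3 s. After a pilot, set the interval to a tenth of the mean dwell or shorter. Resist slowing to 10 or 15 s to spare the dye, since most visits would fall between frames. Use one-loop brightness as your single-molecule reference, as intensity need not scale with loop number.

Next, divide each trace into on and off periods with hardly any gap filling, which would otherwise glue different molecules together. Fit the on-time distribution, starting with an exponential and allowing for your detection limit and truncated tracks. Do not convert off times into affinity, because they depend on free protein and labelling.

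Then check why spots vanish. Repeat at several laser powers, and try a loop with about tenfold weaker affinity. If power makes little difference, the mutant shortens visits and the RNA is still there, you can call it dissociation. A little photophysics may still contribute.

Finally, measure recruitment in another dish with about 100 nM bright far-red ligand. Expose protein for 500 ms to blur free molecules and RNA for 300 ms, every 2 s for 5 min. One colocalisation of 8 s or longer makes an mRNA positive. Report fractions for cells with more than 15 mRNAs. Expect roughly half with one loop, nearly all with twelve and almost none without loops. This is not time occupied, and the same cutoff would throw away about 90% of your dwell events.

These expectations come from one construct in another cell type, so trust your own pilot over them.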